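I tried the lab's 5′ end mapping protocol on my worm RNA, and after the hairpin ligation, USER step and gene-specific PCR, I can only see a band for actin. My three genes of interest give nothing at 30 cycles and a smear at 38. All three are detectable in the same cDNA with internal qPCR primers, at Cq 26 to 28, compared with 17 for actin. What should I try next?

I'd try nested PCR next, because low abundance is the likeliest problem. Your targets are 9 to 11 cycles behind actin, or roughly 500 to 2,000 times scarcer, and only a fraction of their cDNA will be full length and ligated. With just one gene-specific primer, extra cycles mostly amplify background.

Run 20 to 25 cycles with the adapter primer and an outer gene-specific primer, using a hot-start polymerase and a touchdown from about 70 to 62 °C if the primers allow. Dilute 1:50 and use 1 µL for another 20 to 25 cycles with an inner gene primer, ideally 150 to 300 bases from the expected end, and a nested adapter primer if there is room. Include no-ligase and no-template controls. Also run the actin sample diluted 1:1,000, since recovering that band shows the method is sensitive enough.

If your protocol adds USER straight to a heat-inactivated T4 DNA ligase reaction with PEG, most hairpins may stay closed and amplify poorly, a loss that actin can afford but rare targets cannot. In that case, purify the ligation on a column that retains short single strands, digest in fresh buffer, and purify again before PCR. A stronger actin band at equal input and fewer cycles will tell you it helped.

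The next possibility is that reverse transcription isn't reaching the 5′ ends, which internal qPCR wouldn't reveal. Compare an amplicon near the known 5′ end with your internal one. If it comes up several cycles later, remake the cDNA from 1 to 5 µg of intact RNA, using pooled gene-specific primers about 500 bases from the ends and a thermostable enzyme at 55 °C. Poly(A) selection, or using the stage with highest expression, will help too.

Alongside this, try an SL1 forward primer with each gene's reverse primer, and SL2 for downstream operon genes. Assuming these are C. elegans, about 70% of genes are trans-spliced. A band shows that the cDNA reaches the end and your primer works, pointing to ligation, hairpin opening or adapter PCR as the weak step. It also means you will map the splice acceptor, so for true transcription starts you would need nascent RNA or published start site data.

If nesting still fails, switch to template-switching RACE, which avoids ligation. Sequence any product before trusting it, including a tight smear, which can reflect several real start sites.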